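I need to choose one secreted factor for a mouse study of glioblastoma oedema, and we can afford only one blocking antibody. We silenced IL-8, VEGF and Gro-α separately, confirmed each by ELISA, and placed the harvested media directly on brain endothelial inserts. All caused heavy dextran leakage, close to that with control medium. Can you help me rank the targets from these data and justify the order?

The natural move is to rank them by how much each knockdown reduces leakage, but you could be ranking noise. Full-strength tumour medium may saturate the endothelium even after a real contributor has been largely removed. Hold the order until you have done the following.

1. Run control medium undiluted and at 1:5, 1:20, 1:50 and 1:100, continuing until leakage declines. Read 40 kDa FITC-dextran (1 mg/mL) after about an hour.
2. Commit to a dilution where leakage is strong but just submaximal. Around 1:20 is a starting guess for IL-8, although your cultures may differ.
3. Compare every knockdown with control at that same dilution in serum-free medium, using several siRNAs and independent harvests.
4. Rank targets by reproducible loss of leakage, allowing for differences in depletion. Favour those for which add-back to the diluted control concentration rescues and a neutralising antibody agrees.

Put both diluted and undiluted results in your justification. The ranking identifies contributors at one dose, and blocking the winner alone may still be insufficient inside a tumour.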